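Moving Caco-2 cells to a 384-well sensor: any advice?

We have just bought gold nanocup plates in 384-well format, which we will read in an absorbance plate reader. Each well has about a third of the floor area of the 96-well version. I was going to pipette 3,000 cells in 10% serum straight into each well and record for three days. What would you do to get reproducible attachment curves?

Best answer: I would coat first and roughly double your cell number. Your reader still senses only material hugging the gold, and serum alone often leaves Caco-2 poorly spread.

Cover the well floors with 100 µg/mL polyethyleneimine, leave for two hours at 37°C, and remove the toxic free polymer with two sterile water washes. Expect better adhesion and signal than with nothing, poly-L-lysine or collagen IV.

Seed about 6,700 cells, which is 20,000 scaled to your area. Not every lab sees a benefit, so try bare wells and several densities alongside.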